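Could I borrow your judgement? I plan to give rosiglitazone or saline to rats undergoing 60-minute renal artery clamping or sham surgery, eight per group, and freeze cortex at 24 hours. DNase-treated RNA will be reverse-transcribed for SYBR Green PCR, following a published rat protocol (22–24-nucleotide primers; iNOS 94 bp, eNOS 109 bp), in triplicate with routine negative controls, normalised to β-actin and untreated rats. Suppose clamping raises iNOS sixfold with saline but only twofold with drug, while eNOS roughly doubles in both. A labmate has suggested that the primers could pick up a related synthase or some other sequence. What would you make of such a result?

Could the primers be reading another synthase? The isoforms come from separate genes with substantially different sequences, and both 22–24-nucleotide primers would have to bind well, close together and facing each other. That is unlikely for a published rat pair, on a related gene or anywhere else. DNase and your negative controls address genomic DNA and primer dimers, and the usual melt curve should reveal stray products. Your two assays also respond differently, so they are not reporting one shared transcript.

I would take the result at face value. Rosiglitazone cuts post-ischaemic cortical iNOS mRNA to about a third of the saline level at 24 hours, with no evident effect on the eNOS rise.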